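Whenever you copy a mixture, some members come through better than others, and examining more of the product won't restore the original balance.

Clone an evenly mixed pool of synthetic DNA designs into bacteria, and many can end up scarce or missing, for reasons nobody has settled. A forecast based on the starting pool then promises designs that extra colony picking scarcely helps you find.

Or count a gene's copies by PCR. If one copy has a variant where a primer should bind, it can fail to amplify. A person with four copies scores three, and does so again on every repeat. In both cases, what you count has already been filtered.

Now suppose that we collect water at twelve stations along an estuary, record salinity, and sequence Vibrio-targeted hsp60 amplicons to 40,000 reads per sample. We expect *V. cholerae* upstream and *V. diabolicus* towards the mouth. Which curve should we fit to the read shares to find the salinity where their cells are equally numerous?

Here too, copying stands between the population and the tally. The cells correspond to our starting designs or true gene copies, and the reads to the colonies or PCR signal. The mechanisms needn't match, and neither example tells us which species gains.

That you have to be told. *V. cholerae* and *V. vulnificus* tend to be overrepresented, roughly twofold when they are a tenth of cells, while *V. diabolicus* reads severalfold low. The first two carry hsp60 on both chromosomes, which may contribute alongside primer affinity. Any curve would probably put our crossover too far seaward.

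Those sizes rest on one primer pair, so calibrate before fitting. Process an even mixture of counted cells, extraction included, and divide each species' read share by its cell share. Divide the field shares by these factors and rescale them to sum to one. Once that correction also recovers uneven mixtures, fit your curve, carrying the leftover error into the salinity estimate.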